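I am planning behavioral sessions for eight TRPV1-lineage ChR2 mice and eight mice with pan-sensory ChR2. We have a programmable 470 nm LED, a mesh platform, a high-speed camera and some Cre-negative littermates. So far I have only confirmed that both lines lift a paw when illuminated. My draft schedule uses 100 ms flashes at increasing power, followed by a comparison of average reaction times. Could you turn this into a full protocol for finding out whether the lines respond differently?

Add a slow ramp of light for every mouse, and compare how consistently each animal responds as well as how soon. Sudden illumination synchronizes sensory firing, so a power series can make distinct lines look similar. With gradual onset, one line may withdraw reliably while individuals of the other swing between early and late responses.

1. Clamp the LED in place and hold the spot size constant, since a handheld source wavers during long exposures.
2. Estimate each animal's 50% threshold from five 100 ms pulses at each of five intensities. Begin low, as thresholds for a 5 mm spot can lie under 0.5 mW/mm². Follow with three pulses at each of several higher levels.
3. Set the ramp to I(t) = Imax × t/T, where T is 15 s. Record throughout and switch off at withdrawal.
4. In a pilot, adjust Imax until the faster line lifts at about 1–2 s. Use that setting for everyone.
5. Deliver seven or more ramps per animal, counterbalancing their order with pulses. Wait at least two minutes between trials, filming licking and guarding. This interval and the pilot target are only starting points.
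6. Plot cumulative latencies by waveform, identifying individuals. Compute each mouse's ramp median and coefficient of variation (SD/mean), and compare eight values per line for each measure. Report nonresponses and censor them at 15 s, because deleting them erases the slow tail.
7. Split pulse latencies at the histogram trough, near 75 ms, and give each cluster's proportion and timing.
8. On your mesh floor, verify from video that late responders stayed illuminated. Look for drift over trials, and expose the opsin-negative littermates to the entire ramp to check for heating.

Interpret delays cautiously, since they need not mean less pain and opsin desensitization may contribute. Support for ramps is still narrow, so let your own comparison of waveforms show whether they separate these lines.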